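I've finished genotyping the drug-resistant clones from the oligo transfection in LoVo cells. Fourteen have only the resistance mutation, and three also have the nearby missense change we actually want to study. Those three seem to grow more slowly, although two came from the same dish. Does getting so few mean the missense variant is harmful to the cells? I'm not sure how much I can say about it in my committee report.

No, three of 17 doesn't show harm. Oligos are often trimmed and only partly incorporated, so the selected mutation commonly arrives without its neighbour. The slow growth is also inconclusive, because LoVo clones vary and the two from one dish may be siblings.

You could write: "Three of 17 resistant clones (18%), representing at least two independent events, carried the missense variant. They appeared to grow more slowly, but an effect of the variant has not been established."

Next, check zygosity and compare growth curves with several resistance-only clones at matched passage. Then repeat the editing in separate dishes, alongside a control oligo with a silent change at or beside that position, and sequence the pools over two to three weeks. A decline in the missense allele relative to the control would support a fitness cost. If you're editing without a nuclease and the variant is in the oligo's 5′ arm, three phosphorothioate linkages immediately 3′ of it may limit trimming, though you'd need to check this in LoVo against the unprotected oligo.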